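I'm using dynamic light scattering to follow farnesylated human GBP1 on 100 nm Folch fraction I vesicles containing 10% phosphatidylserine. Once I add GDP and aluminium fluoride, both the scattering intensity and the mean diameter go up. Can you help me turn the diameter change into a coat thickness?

Halving that increase would assign a thickness to a coat that may be absent. With Folch, activated GBP1 mainly forms free discs and stacks, which scatter light too. Neither phosphatidylserine nor PI(4,5)P2 rescues binding.

Repeat with brain polar lipid extract or Folch plus 25% cholesterol, and include activated protein alone. Before interpreting sizes, require an activation-dependent FRET rise between Alexa Fluor 488 on GBP1 and rhodamine-PE in the membrane. Then measure the fringe by electron microscopy. Labs disagree about how general this lipid preference is, so test your original vesicles too.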